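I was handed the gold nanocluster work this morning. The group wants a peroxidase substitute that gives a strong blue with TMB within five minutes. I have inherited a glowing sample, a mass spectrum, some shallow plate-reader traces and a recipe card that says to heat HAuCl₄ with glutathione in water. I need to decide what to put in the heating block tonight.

The card lists no base, so those clusters grew near pH 2. That matters most, because starting at pH 10 should give about thirty times the rate. The mass spectrum can't reassure me, as either product would look much the same.

I'll pipette 736 µL water, 100 µL fresh 20 mM HAuCl₄ and, quickly, 150 µL of 20 mM reduced glutathione. Then I'll add 14 µL of 1 M NaOH and confirm pH 10 while the tube is still cold. The effect isn't widely replicated, so a second tube gets water instead. Both get 24 hours at 70 °C and 500 rpm, with no borohydride or ethanol.

Cleanup will be three PBS exchanges (10 kDa, 5,000 × g, 15 minutes) and a 0.22 µm filter.

Should my wells be basic too? No, the readout needs about pH 3. I'll match the gold, use TMB with 1 M peroxide, and compare blank-corrected initial slopes at 652 nm. If they're close, I'll revisit the growth pH and vary the NaOH.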